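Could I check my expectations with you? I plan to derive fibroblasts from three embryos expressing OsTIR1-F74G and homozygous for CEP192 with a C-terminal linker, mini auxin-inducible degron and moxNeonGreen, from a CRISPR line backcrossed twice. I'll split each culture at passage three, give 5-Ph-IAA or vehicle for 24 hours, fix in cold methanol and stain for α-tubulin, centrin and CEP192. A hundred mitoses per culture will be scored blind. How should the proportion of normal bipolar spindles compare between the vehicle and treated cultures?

The obvious expectation is that the treated cultures will have far fewer normal bipolar spindles. CEP192 recruits Aurora A and PLK1 and helps build the pericentriolar material that nucleates microtubules in mitosis. Degradation should take only hours, so cells dividing at the end of your treatment will be doing so with very little of it.

What could undo that? I do wonder about hanging a linker, a degron and a fluorescent protein on an essential scaffold. If the fusion worked badly, the vehicle cells might already have poor spindles, leaving little for degradation to change. But it would have to be badly crippled for that, and every copy of CEP192 in these embryos is tagged. Reaching the stage at which you can derive fibroblasts takes a great many successful divisions, which is hard to square with a largely inactive protein. The F74G receptor also causes very little degradation without its ligand, so the baseline should be sound.

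A subtle defect from the tag remains possible, but you are splitting each culture, so both halves carry it equally, along with any stray CRISPR mutations remaining after two backcrosses. It might lower the starting proportion a little, but it could not create a difference that depends on adding 5-Ph-IAA.

So the straightforward expectation holds. Most vehicle mitoses should be bipolar, with CEP192 and a centrin pair at each pole. Treated cultures should show faint or absent CEP192 and more monopolar or disorganised spindles, with centrin helping you see whether the centrosomes have separated. Some cells will probably still manage bipolarity through chromatin-driven microtubule assembly, so I wouldn't predict an exact percentage. Compare the cultures as three pairs, one per embryo, and expect the normal bipolar fraction to fall clearly in each.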